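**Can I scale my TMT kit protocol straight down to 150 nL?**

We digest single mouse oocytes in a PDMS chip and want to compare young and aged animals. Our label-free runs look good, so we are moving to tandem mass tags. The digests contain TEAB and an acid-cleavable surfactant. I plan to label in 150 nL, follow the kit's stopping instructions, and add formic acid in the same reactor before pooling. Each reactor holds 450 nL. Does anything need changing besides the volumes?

**Best answer**

Yes, swap the kit's hydroxylamine for Tris. When formic acid follows hydroxylamine inside PDMS, you can get dark channels and bubbles that shift the sample or stop the flow. With Tris you can avoid this while keeping both your TEAB and your acid.

Once the oocyte digests have labeled for an hour, add 50 nL of 200 mM Tris, pH 8. That gives 50 mM of a primary amine to mop up unused TMT. Shake for an hour, whatever the kit says, since on-chip mixing can take around 20 minutes.

Next, add 200 nL of 10% formic acid to reach 5%, and hold at 40 °C for 55 minutes to cleave your surfactant. You end up with 400 nL, which fits. Pool and clean up on C18.

This advice rests on observations from a single platform, with no established safe hydroxylamine level, so rehearse without oocytes. Confirm that the acid leaves the chambers clear and that unlabeled peptide added after quenching stays untagged. If it gains tags, extend the incubation or raise the Tris concentration.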